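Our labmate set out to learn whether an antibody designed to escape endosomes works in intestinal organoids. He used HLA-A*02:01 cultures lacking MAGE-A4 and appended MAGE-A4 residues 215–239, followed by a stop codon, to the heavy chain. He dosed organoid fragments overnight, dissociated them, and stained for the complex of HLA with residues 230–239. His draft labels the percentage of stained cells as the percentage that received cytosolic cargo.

Staining like this can arise in two ways. Cargo may reach the cytosol and travel through TAP to newly made HLA, or an epitope whose C-terminus is already free may bind HLA directly from the medium, antibody and all. His stop codon permits the second route, so many stained cells might have received nothing.

The most useful revision is a cargo spanning roughly 215–252 or 215–255. With 13–16 native residues downstream, the epitope needs the proteasome to release its end. A token extension will not do, because six residues or fewer seem to be removed poorly. Adding controls to his existing construct would only reveal the background.

He should compare several tails, since the lengths are borrowed from just one other epitope. Starting around 4 µM, he should seek strong staining after 18 hours at 37 °C and none after 3 hours at 4 °C. Before claiming delivery, he should also show that staining requires the receptor and an escape-competent carrier, and falls substantially without TAP.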